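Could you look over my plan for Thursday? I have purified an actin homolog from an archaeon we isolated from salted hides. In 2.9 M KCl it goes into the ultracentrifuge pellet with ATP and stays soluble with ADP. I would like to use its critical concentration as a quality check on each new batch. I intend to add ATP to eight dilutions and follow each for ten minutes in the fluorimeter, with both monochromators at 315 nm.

Your protein could pellet well yet scatter undetectably, so first test your highest concentration with and without 17.6% PEG 8000. Crowding probably bundles filaments into stronger scatterers. Use 3 mM MgATP, include ADP and protein-free controls, and check for salt crystals. Keep PEG only if needed.

Incubate the dilutions for three hours at 37 °C, read them, and confirm a plateau later. Subtract matched blanks and fit the breakpoint where intensity starts rising. Compare it with PEG-free pelleting, reporting both as apparent. These conditions rest on one protein, so expect adjustments.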